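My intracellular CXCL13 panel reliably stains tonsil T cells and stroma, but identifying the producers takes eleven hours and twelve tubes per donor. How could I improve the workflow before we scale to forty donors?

I'd collapse the twelve tubes into one panel, gating CXCL13-positive cells first and then assigning lineage.

- Combine CXCL13 with viability, CD45, CD3, CD4, CD8, CD19, PD-1, CXCR5, EpCAM, CD31, podoplanin and CD21. If detectors are limited, split it into T cell and stromal tubes.
- Break the day after surface staining and fixation. Hold cells in buffer at 4°C overnight, then permeabilize and stain donors together.
- If you stimulate or use brefeldin, try omitting both, since tonsil Tfh cells often stain directly ex vivo.
- Consider freezing digests for batches of six to eight, with a reference donor in each. Keep stroma fresh if recovery suffers, as follicular dendritic cells are fragile.

Before scaling, compare old and new workflows on three donors, with a CXCL13 FMO gated separately for T cells and stroma. Include a surface-only CXCL13 stain on cold, intact cells and sorted-subset qPCR, since permeabilized staining also detects any captured chemokine. Producers should show both internal signal (roughly total minus surface) and transcript. Drop the surface tube if its signal is negligible.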